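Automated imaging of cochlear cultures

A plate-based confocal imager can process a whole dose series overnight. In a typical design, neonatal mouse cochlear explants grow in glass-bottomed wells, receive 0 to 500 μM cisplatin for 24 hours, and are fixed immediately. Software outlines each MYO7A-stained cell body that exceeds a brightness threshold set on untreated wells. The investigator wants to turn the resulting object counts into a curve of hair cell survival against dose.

Each object in such data arises when a cell is both present and bright enough to detect. Cisplatin can separate those properties, probably by inhibiting protein synthesis. A day at 500 μM leaves most hair cells intact with scarcely any MYO7A signal, so the software reports a populated epithelium as empty.

Detection should therefore rest on anatomy. Add phalloidin, a nuclear dye, and a cleaved caspase-3 antibody, and acquire stacks reaching the supporting cell nuclei. Define a hair cell as a bundle or cuticular plate above an intact nucleus, with no MYO7A threshold. Classify vacant positions as missing, and cells with fragmented nuclei or caspase labeling as dying. Review side views by eye, since apoptotic supporting cells can lie just underneath. Plot cells per 100 μm from matched regions, with MYO7A brightness on its own graph.

Validate the pipeline on untreated wells, where both definitions should agree, and on wells rested for 24 hours without drug, where staining should largely return. Preservation beyond that first day has not been established.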